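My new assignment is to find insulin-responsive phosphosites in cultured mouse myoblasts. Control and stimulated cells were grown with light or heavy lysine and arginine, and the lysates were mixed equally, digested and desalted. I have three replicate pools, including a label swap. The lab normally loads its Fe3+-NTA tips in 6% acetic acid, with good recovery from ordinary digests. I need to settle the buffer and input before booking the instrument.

These samples were labeled and pooled ahead of enrichment, so I should consider whether the label affects binding. It would matter with TMT. Phosphopeptides bearing that chemical tag can run through Fe3+-NTA in 6% acetic acid, which calls for loading at 0.5% and measuring recovery afresh.

My labels, however, are SILAC amino acids incorporated during growth. Nothing has been attached to the peptides, and the heavy forms differ from the light ones only in their isotopes. Both should bind just as our ordinary digests do. The existing buffer and recovery estimate therefore apply, and I have no reason to spend sample on a buffer comparison.

I will reserve a little of each pool for protein measurements, load our normal amount in 6% acetic acid, and wash, elute and desalt as always. I will also make the routine checks for heavy amino acid incorporation and arginine-to-proline conversion. The unenriched portions will let me correct mixing errors, and real insulin responses should invert their heavy-to-light ratios in the swap. I can book the instrument now.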